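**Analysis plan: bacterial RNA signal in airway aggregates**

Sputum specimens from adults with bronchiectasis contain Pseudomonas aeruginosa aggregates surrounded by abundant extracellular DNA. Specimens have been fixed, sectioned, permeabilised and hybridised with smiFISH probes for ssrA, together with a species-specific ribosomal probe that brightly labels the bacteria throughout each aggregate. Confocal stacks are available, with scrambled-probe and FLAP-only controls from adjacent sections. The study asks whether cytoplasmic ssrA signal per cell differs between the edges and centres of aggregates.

**Suitability of the images.** Extracellular DNA causes false negatives when the target RNA is complexed with matrix fibres, and such targets require limited DNase I digestion before probing. Here the target is cytoplasmic, and the ribosomal labelling shows that probes reach cells throughout the aggregates. The existing images will therefore be analysed in the standard way, without a digestion series.

**Measurement.** Bacteria will be segmented in the ribosomal channel with the ssrA channel hidden. Objects that cannot be resolved into single cells will be excluded. Corrected signal will equal integrated ssrA intensity minus the product of cell volume in voxels and local background per voxel. The control sections will define the detection threshold, and cells below it will be retained as low values.

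**Comparison.** Each cell will be assigned to the edge or centre using a distance rule fixed in advance. We will calculate the median signal for both zones in every specimen and report the mean paired difference with its 95% confidence interval. Participants will be the unit of replication.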